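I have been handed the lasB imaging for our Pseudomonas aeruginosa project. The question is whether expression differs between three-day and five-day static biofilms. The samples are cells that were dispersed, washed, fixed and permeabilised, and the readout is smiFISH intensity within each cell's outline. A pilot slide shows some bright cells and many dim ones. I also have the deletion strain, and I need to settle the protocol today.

The usual choice would be to hybridise directly and measure fluorescence per cell. Is there any reason for me to depart from that?

I know lasB can be missed when the target is RNA on extracellular DNA fibres. There the DNA obstructs the probes, and a light, titrated DNase I treatment is needed beforehand. But I am measuring transcripts inside washed, permeabilised cells. Those molecules are not bound up in matrix fibres, and the cell envelope has already been opened. Digestion would add handling with no expected benefit, and dim cells are no reason to introduce it.

I will go ahead with our standard cellular protocol. Both ages will be hybridised together and imaged with the same settings. The deletion strain will define background, and an ssrA probe will show whether probes enter the dim cells. Then I will segment the cells, subtract background and compare intensities across independent cultures. If the controls behave, I will read low signal as low cellular lasB mRNA.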